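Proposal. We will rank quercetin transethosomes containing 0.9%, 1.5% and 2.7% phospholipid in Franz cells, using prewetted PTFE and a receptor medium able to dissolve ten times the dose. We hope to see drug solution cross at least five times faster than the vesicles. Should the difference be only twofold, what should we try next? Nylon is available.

Review. Receptor saturation is the usual worry, but your tenfold capacity disposes of it. My concern is that you would be selecting equipment for how much it slows the sample. Extensive surfaces bind things weakly at many points, and that can pass for good performance. DNA-coated beads in dilute buffer, for example, capture lead impressively even with the wrong sequence.

Nylon could flatter you similarly. It slows lipid-rich transethosomes, probably by holding vesicles, so you might meet your target while turning the fastest formulation into the slowest.

Drop the fivefold criterion, since a membrane can manufacture that gap and twofold is plausible on PTFE. Next, run every formulation, particularly the 2.7%, on both materials at matched pore size, with six replicates. Do so even if their solution rates agree. Compare rates, lags and drug recovered by 15 minutes of sonication in ethanol, and prefer the membrane with consistently short lags and little retention.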